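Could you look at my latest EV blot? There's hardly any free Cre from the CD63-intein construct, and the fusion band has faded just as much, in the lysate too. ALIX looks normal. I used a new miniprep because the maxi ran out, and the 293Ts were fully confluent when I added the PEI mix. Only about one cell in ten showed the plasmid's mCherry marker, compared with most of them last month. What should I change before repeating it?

Fix the transfection first. From your description, the drop to 10% mCherry-positive cells is enough to explain the blot. Fusion and free Cre faded together, including in the lysate, which points to low expression, while normal ALIX suggests that EV recovery and blotting are fine.

I would change both of the things that differed this time:

- Cell density is my first suspect, because confluent 293Ts transfect poorly with PEI. Split a healthy culture the day before and transfect at 60 to 80% confluence. About 4 million cells per 10 cm dish is a reasonable start.
- The miniprep may have contributed, since endotoxin and salt reduce transfection, and residual RNA inflates the concentration reading. Make an endotoxin-free midi or maxi, look for an A260/280 of 1.8 to 1.9, and check that it is mostly supercoiled on a gel. If it came from a new colony, verify it by digest or whole-plasmid sequencing.

Before committing to another EV prep, run a six-well test with the miniprep and a trusted maxiprep of any fluorescent plasmid, each on 70% and fully confluent cells. Use last month's recipe, or 2 µg DNA and 6 µg PEI per well, complexed for 15 minutes in 200 µL of serum-free medium. Read the fluorescence at 24 to 48 hours.

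- If both plasmids work only at the lower density, confluence was responsible.
- If only the miniprep fails at the lower density, the DNA needs replacing.
- If everything is poor, try fresh PEI, then test for mycoplasma and thaw an earlier passage.

For the repeat, only go on to harvest if most cells are red by 48 hours, and run some of last month's lysate alongside if you have it. I would expect both bands to return together. It is also worth making a glycerol stock of the verified clone so that every future maxi has the same source.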